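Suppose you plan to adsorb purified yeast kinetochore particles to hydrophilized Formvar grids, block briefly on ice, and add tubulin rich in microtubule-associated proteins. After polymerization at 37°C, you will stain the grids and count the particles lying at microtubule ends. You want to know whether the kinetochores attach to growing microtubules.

**1. Why would a particle at a microtubule end not establish attachment?**

Under these conditions, microtubules stick to Formvar that carries no particles at all, despite a short cold block. Some ends will lie against kinetochores by accident.

**2. How can you make such accidents rarer?**

After adsorption, use 10% goat serum for 10 minutes and 5% bovine serum albumin for 3 minutes, on ice in 20 mM Tris-buffered saline, pH 7.5. Rinse with cold tubulin buffer, then repeat the serum for 15 minutes at 37°C. Supplement both serum steps with 1:100 protease inhibitor cocktail. Warm serum is the default, though equally long cold blocking might serve as well.

**3. Which measurement decides the question?**

The comparison with latex beads decides it, because some background survives blocking. Process kinetochore-sized beads identically to estimate that background. Image tubulin alone to recognize and discount lookalike particles. Then find the fraction of kinetochores and of beads touching an end. Take the contacts as evidence of attachment only if the kinetochore fraction is plainly larger.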